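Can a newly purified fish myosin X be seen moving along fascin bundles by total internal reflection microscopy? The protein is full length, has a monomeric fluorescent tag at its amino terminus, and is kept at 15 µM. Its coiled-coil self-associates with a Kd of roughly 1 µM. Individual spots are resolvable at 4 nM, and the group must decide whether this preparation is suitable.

The stock is fifteen times above Kd, so most chains begin the experiment already paired.

For free monomer M and dimer D, Kd = M²/D and total chain concentration is C = M + 2D. Solving gives M = (Kd/4)(√(1 + 8C/Kd) − 1). The paired share, 1 − M/C, is 83% at 15 µM and 0.8% at 4 nM.

That second figure describes only the endpoint. After a large dilution, reassociation is slight and the excess decays by dissociation, giving f(t) ≈ 0.008 + 0.82exp(−k_off·t). Initially, dimers are about a hundred times more plentiful than at equilibrium. Since Kd fixes only the ratio k_off/k_on, a borrowed on-rate cannot show that they vanish before imaging. Autoinhibition reduces the count, but a minority of active molecules is sufficient.

The procedure follows from keeping t small. Finish the chamber, dilute straight from the concentrated tube, and load immediately, without cargo. Repeat for each chamber.

Slow dissociation is unproven, and this homolog could separate too quickly. Check by comparing run frequencies from fresh and aged dilutions.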